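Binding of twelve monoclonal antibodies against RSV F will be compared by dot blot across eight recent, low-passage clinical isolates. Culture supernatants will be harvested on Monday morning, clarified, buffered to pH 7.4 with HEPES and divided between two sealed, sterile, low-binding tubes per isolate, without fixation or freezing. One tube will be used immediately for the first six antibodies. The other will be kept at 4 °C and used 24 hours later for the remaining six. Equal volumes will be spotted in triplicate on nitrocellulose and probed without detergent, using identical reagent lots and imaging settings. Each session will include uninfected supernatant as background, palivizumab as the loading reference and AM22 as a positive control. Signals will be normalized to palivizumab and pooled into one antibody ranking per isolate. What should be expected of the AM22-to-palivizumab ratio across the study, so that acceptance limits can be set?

AM22 recognizes the prefusion F trimer, whereas palivizumab binds both prefusion and postfusion F. Their ratio therefore reflects the fraction of F still in the prefusion form, and a single acceptance range assumes that this fraction holds across isolates and overnight. Differences in virus yield largely divide out. Sealed, sterile, buffered, low-binding tubes make evaporation, contamination, pH drift and adsorption minor concerns, and any damage from spotting should be similar in both sessions.

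The remaining difference is the day at 4 °C. Prefusion F is metastable, and cooling slows its heat-driven refolding. However, cooling also weakens the hydrophobic contacts that help hold an oligomeric protein together, and AM22 depends on a correctly assembled trimer apex. Which matters more over 24 hours? Slower refolding can at best preserve Monday's value, while any loosened trimers that go on to refold are lost for good. These samples have no fixation, stabilizing mutations or added sugar to restrain them, and low-passage isolates cannot be assumed to tolerate refrigeration as a laboratory strain might. A decline is thus plausible, with its size depending on each isolate's F sequence.

Palivizumab would give no warning, because its epitope survives the change. Tuesday's blots would look properly loaded while offering less prefusion antigen. Any prefusion-specific antibodies among the second six would rank too low, and those favoring postfusion F too high. Since antibody set and storage are completely confounded, an unusually fragile isolate could even appear to escape an antibody. Limits wide enough to pass both days would conceal the very change that AM22 was reporting.

The ratio should be expected to differ among isolates on Monday and to be lower on Tuesday, perhaps substantially in some and barely in others. Confidence in a decline is moderate, and its magnitude cannot be predicted from these facts. All twelve antibodies should therefore be run on fresh supernatant on Monday, with acceptance limits set for each isolate from replicate blots of fresh material.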